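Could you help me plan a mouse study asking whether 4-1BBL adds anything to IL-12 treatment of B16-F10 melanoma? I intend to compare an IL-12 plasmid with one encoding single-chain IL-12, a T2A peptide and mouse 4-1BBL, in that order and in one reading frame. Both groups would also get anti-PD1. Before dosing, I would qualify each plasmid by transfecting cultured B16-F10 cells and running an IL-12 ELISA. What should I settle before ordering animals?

Settle the construct. In cultured B16-F10 cells, your order nearly abolishes surface 4-1BBL staining while IL-12 is secreted well, so it would pass your ELISA and could make the ligand look useless.

Encode 4-1BBL first, retaining its anchor, without a signal peptide or stop codon. Follow with T2A, then IL-12 with its signal peptide and stop. The ligand-positive share then roughly matches separate plasmids, although spleen-cell co-culture activity stays lower. Order animals once the rebuilt plasmid passes both intact-cell flow cytometry for 4-1BBL and the ELISA, alongside separate plasmids.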